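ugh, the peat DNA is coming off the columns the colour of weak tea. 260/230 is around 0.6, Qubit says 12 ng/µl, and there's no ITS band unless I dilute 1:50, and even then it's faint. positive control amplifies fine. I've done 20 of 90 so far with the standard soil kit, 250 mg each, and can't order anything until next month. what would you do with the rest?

I'd pause the other 70 and try less peat with extra washing. Brown eluate that only amplifies when diluted points to humic acid carryover, and 250 mg of peat is probably overloading the kit.

Take two samples with spare material and extract 50 and 100 mg of each. Do the inhibitor precipitation twice, cold, staying well clear of the pellet. Wash the column until the flow-through is colourless, then spin it dry. If you have guanidine thiocyanate, add one or two 500 µl washes at 5.5 M before the ethanol wash, keeping that waste away from bleach.

Run these neat, at 1:10 and at 1:50, with BSA at 0.4 to 0.8 µg/µl final. Check the restriction enzyme box if you need some. Also spike your positive control with each extract. If it weakens, you still have inhibitor, whereas if it holds and the sample alone fails, use more template or a few more cycles.

For the first 20, try BSA at 1:20 and 1:50, then a bead cleanup if needed, which saves your columns. Stubborn extracts can be gel purified, since the brown material runs ahead of genomic DNA. Skip ethanol precipitation, which brings humics down too.

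Once something works, use it throughout, ideally redoing those 20 when supplies arrive, so that extraction method doesn't masquerade as biology.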